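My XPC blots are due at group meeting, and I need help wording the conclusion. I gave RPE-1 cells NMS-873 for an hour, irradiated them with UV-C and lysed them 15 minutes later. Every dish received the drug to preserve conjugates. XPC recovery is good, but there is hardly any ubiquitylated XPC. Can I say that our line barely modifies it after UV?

You cannot say that yet. A p97 inhibitor given beforehand can suppress UV-induced ubiquitylation, probably by exhausting free ubiquitin before you irradiate. Little new conjugate then forms for the drug to preserve, and MG132 can do the same. Repeat with vehicle beside NMS-873, both with and without UV, using denaturing lysis and nuclease at 15 minutes. Express ubiquitin per recovered XPC relative to unirradiated vehicle. Not every lab sees suppression, so this is your check. If the smear returns without the drug, pretreatment caused your negative result.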